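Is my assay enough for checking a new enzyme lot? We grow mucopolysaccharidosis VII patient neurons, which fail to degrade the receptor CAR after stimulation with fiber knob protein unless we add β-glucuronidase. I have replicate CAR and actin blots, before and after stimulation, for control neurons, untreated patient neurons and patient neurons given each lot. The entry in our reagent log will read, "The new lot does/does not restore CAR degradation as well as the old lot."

Yes, go ahead. You would need receptors with different uptake routes before declaring degradation generally intact or a treatment ineffective, since diseased neurons can handle one receptor normally and retain another. Your log entry concerns only CAR, and you measured CAR in the cells that have the defect.

Divide stimulated CAR/actin by baseline CAR/actin and multiply by 100. Confirm that controls lose CAR and untreated patient neurons retain it, then compare the lots against your usual acceptance margin. Another receptor would add nothing to that decision.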